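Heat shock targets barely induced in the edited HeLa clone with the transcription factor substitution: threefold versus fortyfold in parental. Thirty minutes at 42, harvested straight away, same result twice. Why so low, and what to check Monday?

My best bet is that the substitution really impairs the factor, either by reducing its activity or by destabilizing it. Fortyfold in the parental cells shows that the shock and assay work. With one clone, though, repeating the result doesn't exclude a clonal quirk or an unintended edit.

Look at your existing Cts first. If the unshocked clone already has high target levels, the low fold change may reflect a raised baseline, so compare both lines with unshocked parental and check that the reference gene is steady.

On Monday, blot both lines for the factor, with and without shock. Little protein suggests instability or disrupted alleles. HeLa often has extra gene copies, so sequence the locus for indels alongside your substitution. If this is HSF1, look for the heat-induced upward band shift too. Normal abundance and shift would point toward DNA binding or transactivation, which ChIP at HSPA1A can help separate.

Also run a time course, since immediate harvest could miss a delayed response. Shock equally confluent dishes together in a 42 degree water bath for 30 minutes, then collect after 0, 1, 2 and 4 hours at 37 for HSPA1A and DNAJB1 qPCR. Catching up means slow induction, while staying low means weak induction.

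Meanwhile, thaw any independent clones and a wild-type sibling. The same defect in a second clone, or rescue by reverting the edit, would tie it to the substitution. If the protein is present and even unshocked targets are below parental, knock the factor down in both lines before calling it a loss of function. Active repression is less likely, but would show as the clone's baseline recovering when the mutant protein is removed.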